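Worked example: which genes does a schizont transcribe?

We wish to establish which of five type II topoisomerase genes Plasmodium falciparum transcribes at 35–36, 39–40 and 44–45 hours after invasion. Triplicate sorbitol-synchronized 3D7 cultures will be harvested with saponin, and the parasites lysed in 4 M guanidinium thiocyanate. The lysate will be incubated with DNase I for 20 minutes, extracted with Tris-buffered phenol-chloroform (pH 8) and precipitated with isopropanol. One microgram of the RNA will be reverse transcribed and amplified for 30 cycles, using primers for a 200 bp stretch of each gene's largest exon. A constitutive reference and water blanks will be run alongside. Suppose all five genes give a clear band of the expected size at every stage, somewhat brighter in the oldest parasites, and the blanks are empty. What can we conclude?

The obvious reading is that all five genes are transcribed throughout schizogony, with expression rising towards the end. That requires the bands to have come from RNA, however, and primers within a single exon give the same 200 bp product from genomic DNA.

Would DNA survive this preparation? DNase I is added to a lysate containing 4 M guanidinium thiocyanate, which denatures it just as it denatures RNases. Phenol at pH 8 then leaves DNA in the aqueous phase, unlike acidic phenol, and isopropanol precipitates it with the RNA. Substantial carryover is therefore expected. With a genome of about 23 Mb, even one nanogram supplies roughly 40,000 copies of each gene, ample for a band after 30 cycles.

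The controls do not help. Water blanks test only the reagents, and the reference would amplify either way. Even the brighter late bands could reflect DNA, because schizonts accumulate genomes as they mature.

The preparation should be repeated with acidic phenol, followed by DNase treatment of the purified RNA in the proper buffer. Each sample needs a control without reverse transcriptase, and any comparison between stages should use qPCR.

As it stands, the experiment establishes neither which genes are transcribed nor whether their expression rises. All five may well be active, but a silent gene would have given the same band.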